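An arginine molecule carrying two added hydroxyl groups can shed one while it sits in a vial, with no enzyme present. A chemist who analyses the vial late finds too little of the finished product, and may mistake its remains for a step in its manufacture. Any unstable material poses this problem: the longer it is left, the less it represents what was first there.

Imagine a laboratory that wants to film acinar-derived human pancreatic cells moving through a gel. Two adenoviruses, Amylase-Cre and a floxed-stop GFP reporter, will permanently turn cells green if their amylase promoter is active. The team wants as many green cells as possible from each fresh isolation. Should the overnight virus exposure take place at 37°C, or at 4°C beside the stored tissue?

A night with virus is also a night in which the specimen can age. The acinar cell is the unstable product here, and its later form is a duct-like cell that makes hardly any amylase. The mechanism is gene regulation instead of chemical decay, but the starting form is again undercounted. At body temperature the promoter fades during delivery, and cells worth filming stay dark.

The chemist can simply hurry, whereas the biologist has another option, peculiar to this system. Chilled acinar cells keep their identity and still accept adenovirus. They probably accumulate it overnight, then make Cre on rewarming before the promoter shuts down.

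The team should therefore choose 4°C, with 100 infectious units of each virus per cell in serum-free medium. In the morning they should wash the cells and culture them at 37°C with 5% serum. About five days later, up to roughly 30% should be green and ready to film, more than a warm exposure provides.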